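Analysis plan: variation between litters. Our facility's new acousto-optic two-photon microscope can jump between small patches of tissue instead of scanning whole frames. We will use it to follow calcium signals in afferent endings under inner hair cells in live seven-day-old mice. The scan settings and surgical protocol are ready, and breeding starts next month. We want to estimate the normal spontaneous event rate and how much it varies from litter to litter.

Each trace is built from the few photons that a tiny ending emits while the beam visits it. Whatever the scanner, an ending with little indicator yields a noisy trace in which small transients go uncounted.

We will therefore breed Snap25-GCaMP6s pups. Neonatal AAV9-syn-jGCaMP8f offers a newer sensor, but may reveal only about a tenth as many events. Uneven injections could also masquerade as differences between litters.

Patches will cover both sides of each hair cell for at least five minutes. After correcting motion, we will calculate ΔF/F0 = (F − F0)/F0, with F0 the baseline fluorescence. Peaks must exceed twice the trace's standard deviation and last over 200 ms at half maximum. Counts divided by duration will be summarised by pup, then by litter.

Weak expression is the likely, but unproven, reason for the viral shortfall, and transgenics can miss events too. Before interpreting any quiet litter, we will plot rate against baseline brightness and noise to see whether its endings were simply harder to measure.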